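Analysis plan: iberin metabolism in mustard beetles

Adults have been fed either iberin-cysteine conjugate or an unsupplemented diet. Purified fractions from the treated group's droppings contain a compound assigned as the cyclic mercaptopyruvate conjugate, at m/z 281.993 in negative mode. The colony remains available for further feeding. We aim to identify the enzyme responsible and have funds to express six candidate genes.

A cyclic mercaptopyruvate conjugate can form during cleanup from an amino precursor 0.984 Da lighter, so its recovery cannot justify cloning aminotransferases. Because this is known only for sulforaphane in one beetle, we will check iberin directly. We will search fresh, unpurified extracts from both groups for m/z 281.009, then reanalyze after each purification step. Next we will feed [¹³C₃,¹⁵N]cysteine-labeled conjugate. Transamination removes that nitrogen, so a precursor gaining four daltons will put amino-group oxidation first. Tissue assays for oxygen and keto acid dependence will precede gene selection.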